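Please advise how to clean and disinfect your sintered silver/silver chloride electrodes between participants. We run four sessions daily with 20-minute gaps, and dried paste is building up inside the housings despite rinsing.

Add a warm soak and soft brushing immediately after removal, because rinsing alone won't shift dried paste and disinfectant cannot penetrate it. With 20-minute gaps, alternate two sets if possible.

1. Remove bulk paste with a cotton swab, then soak for five minutes in lukewarm water with a little mild detergent. Keep the connectors dry.

2. Clean each housing with a soft toothbrush or interdental brush without exposed wire, and flush with a syringe. Avoid metal tools and abrasives, which damage the pellet.

3. Rinse and inspect, repeating if any residue remains.

4. Apply a disinfectant approved in the electrode manual, at its labeled concentration and contact time. Choose one that works within five minutes to fit your gap. Do not autoclave, and use bleach only if the manual allows it.

5. Rinse thoroughly, finish with distilled water, and blot dry. Hang the electrodes to dry overnight, since prolonged soaking corrodes the lead junctions.

Clear the existing buildup at the end of the day with two or three rounds of ten-minute soaking and brushing. Then check the electrodes in saline and replace any that remain noisy or read much higher than the rest.

If the electrodes sit in a cap, switching from paste to water-soluble gel will prevent most of the buildup.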